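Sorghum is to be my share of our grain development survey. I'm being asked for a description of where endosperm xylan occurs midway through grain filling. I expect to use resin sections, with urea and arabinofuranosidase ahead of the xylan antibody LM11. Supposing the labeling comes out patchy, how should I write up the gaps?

I'll test them before describing them. Oat resin sections, about 26 days after panicle emergence, have three to four layers under the outermost endosperm layer that LM11 scarcely marks after arabinofuranosidase but marks strongly after NaOH. I don't know that sorghum does this, but if so, its gaps would mislead me.

I'll image neighboring sections identically after buffer, enzyme or room-temperature 0.05 M NaOH for 90 minutes, washing to neutrality before labeling. If alkali closes gaps, and xylanase (1 mg/mL, one hour, before blocking) removes that signal on a duplicate, I'll report masked xylan.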